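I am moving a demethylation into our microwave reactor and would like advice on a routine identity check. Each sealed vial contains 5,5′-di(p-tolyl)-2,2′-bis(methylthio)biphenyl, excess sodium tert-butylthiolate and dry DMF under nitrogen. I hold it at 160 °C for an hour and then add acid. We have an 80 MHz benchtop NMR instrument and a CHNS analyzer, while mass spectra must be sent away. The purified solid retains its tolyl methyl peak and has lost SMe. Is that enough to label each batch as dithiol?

Your check needs a sulfur count, because this treatment can give a dibenzothiophene with only one sulfur as the main product. That compound, the dithiol and the cyclic disulfide would all pass your NMR test. I would favor the dibenzothiophene, although the supporting evidence is limited and does not establish what happens in a microwave vial.

Begin with the CHNS analyzer. Dry the purified solid thoroughly and make sure it is free of sulfur-containing reagent residues. The calculated sulfur content is 8.8% for the ditolyl dibenzothiophene and about 16% for either compound with two sulfurs. Combustion will distinguish those values easily, but it cannot reliably separate dithiol from disulfide.

Next, send part of the first batch for high-resolution mass spectrometry with soft ionization. From the starting mass M, the dithiol is M − 28.031, the disulfide is M − 30.047 and the dibenzothiophene is M − 62.019. Agreement with combustion rules out sulfur loss occurring only in the ion source.

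Then examine the downfield edge of your spectrum in CDCl₃. In the flat, closed ring system, the protons ortho to the central biaryl bond occupy a bay and should appear beyond about δ 8. Their small coupling may be unresolved on your instrument. The twisted alternatives should lie further upfield, but use similarly substituted compounds for comparison.

As a chemical check, expose a little solid to borohydride. Reversible thiol formation indicates disulfide, while dibenzothiophene should survive. A missing SH signal alone cannot distinguish them.

To obtain a firm reference for later batches, convert dibenzothiophene to its 2,8-dibromide, carry out a Miyaura borylation and install the tolyl groups by Suzuki coupling. Overlay its spectrum on yours.

Finally, if sulfur has been lost, try lower temperatures or shorter holds. No safe threshold is known, so repeat the sulfur count whenever you change the program.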